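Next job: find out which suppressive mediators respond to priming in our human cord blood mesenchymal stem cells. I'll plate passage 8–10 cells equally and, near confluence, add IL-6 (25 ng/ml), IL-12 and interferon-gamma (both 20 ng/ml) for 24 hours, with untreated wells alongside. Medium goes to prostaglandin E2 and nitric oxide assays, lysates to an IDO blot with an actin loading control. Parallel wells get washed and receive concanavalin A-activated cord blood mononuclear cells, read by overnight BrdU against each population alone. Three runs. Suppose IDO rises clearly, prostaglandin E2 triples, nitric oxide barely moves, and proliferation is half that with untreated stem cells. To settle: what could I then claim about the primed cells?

The medium and co-culture readings are per well, so could priming simply have changed the number of live stem cells? The wells start equal and near confluence, and cells at this passage usually take a day or more to double even with room to spread. A 24-hour treatment cannot produce three times as many cells. Interferon-gamma is more likely to slow growth a little, and fewer cells would tend to give less prostaglandin E2 and weaker suppression, the opposite of this result. IDO is read against actin, so its rise is already adjusted for the amount of cell material. Cell number does not explain the pattern.

Washing removes the added cytokines before the mononuclear cells arrive, and the single-population wells show how much BrdU each cell type incorporates alone. Near-confluent stem cells should contribute little, so the halving can be read as reduced mononuclear cell proliferation. Flat nitric oxide is unsurprising, since human mesenchymal stem cells rely much more on IDO than on inducible nitric oxide synthase.

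If the three runs agree, I can claim that priming with IL-6, IL-12 and interferon-gamma raises IDO protein and roughly triples prostaglandin E2 secretion, with little change in nitric oxide. The primed cells are also more suppressive, holding concanavalin A-driven proliferation to about half that seen with unprimed cells, and IDO and prostaglandin E2 are the candidate mediators of that gain.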